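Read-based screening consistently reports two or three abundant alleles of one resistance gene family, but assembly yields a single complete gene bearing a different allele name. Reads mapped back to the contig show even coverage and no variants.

The sample most likely contains one allele, the assembled one, and the extra names are an artefact of read assignment. Alleles within a family often differ at only a few positions, so most short reads match several references equally well. Databases can also list partial copies of one allele under separate names: in CARD v3.1.4, OXA-33 and OXA-140 are shortened duplicates of OXA-4. A screen that keeps one hit per read breaks those ties by database order or at random, allowing the extra names to collect large counts. A real mixture collapsed by the assembler would leave mixed bases in the mapped reads.

The quickest confirmation is to align the reported alleles with the assembled gene, comparing lengths as well as identity. Merge any entry wholly contained in the gene with it. For the rest, inspect the pileup wherever they differ. Essentially every read should support the contig. Make sure the mapping allowed mismatches and included all reads assigned to the family, and look at raw base counts, since a haploid variant caller can hide minority alleles. For a direct demonstration, simulate reads from the contig and screen them. Recovering the same false names settles it.

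Also check whether the two methods used the same database release. If the assembled allele is missing from the screening database, or named differently there, the screen cannot return the same name. Run the contig through AMRFinderPlus, and assign an allele name only for an exact, full-length match, at the protein level for beta-lactamases. Anything less should be reported as a variant of the closest allele, with its differences listed.

Report one gene under the assembled allele's name, list the labels you merged, and calculate its abundance from the reads mapped to it or from the summed family counts, using the full gene length. A rare second allele remains possible below the detection limit, which at 30-fold coverage is roughly 10% of copies. If that matters, deep sequencing of a full-length amplicon will resolve it. For other samples, cluster the references at about 90% identity and report read counts by cluster, reserving allele names for assembled genes or well-covered distinguishing positions.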